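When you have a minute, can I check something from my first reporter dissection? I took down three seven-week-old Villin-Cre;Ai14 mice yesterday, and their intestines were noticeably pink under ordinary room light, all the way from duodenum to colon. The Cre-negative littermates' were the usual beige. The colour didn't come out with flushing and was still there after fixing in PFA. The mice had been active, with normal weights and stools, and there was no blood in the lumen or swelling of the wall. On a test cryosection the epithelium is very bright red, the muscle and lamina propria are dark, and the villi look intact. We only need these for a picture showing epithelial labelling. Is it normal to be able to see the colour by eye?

Yes, that's normal. Ai14 expresses tdTomato very strongly from a CAG promoter, and the protein absorbs enough green light to make tissue look pink under room lighting. Villin-Cre turns it on throughout the small intestinal and colonic epithelium, and because it's inside the cells, it survives flushing and PFA. Your beige littermates and bright epithelium over dark lamina propria and muscle are just what you should see, so go ahead and take your picture.

The native fluorescence is plenty, so you won't need an antibody. For any tissue you haven't embedded yet, sink it in 30% sucrose overnight at 4°C, freeze it in OCT and cut at 8 to 10 µm. Stay with cryosections, since paraffin processing destroys much of the fluorescence. Rinse off the OCT in PBS, counterstain with DAPI at about 1 µg/ml for five minutes, and mount in an aqueous antifade. Keep the slides cold and dark.

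The main thing to watch is saturation. Start with a short exposure or low 561 nm laser power and use the range indicator, because overexposed epithelium spills light into the villus cores and makes them look labelled. A 10x or 20x field with villi cut lengthwise and the crypts and muscle in view will show the specificity well. Photograph a Cre-negative section at identical settings, and consider displaying tdTomato in magenta with nuclei in grey or cyan for good contrast.

If you'd like to show labelling along a whole segment, a tiled scan of a Swiss roll does that in one image.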